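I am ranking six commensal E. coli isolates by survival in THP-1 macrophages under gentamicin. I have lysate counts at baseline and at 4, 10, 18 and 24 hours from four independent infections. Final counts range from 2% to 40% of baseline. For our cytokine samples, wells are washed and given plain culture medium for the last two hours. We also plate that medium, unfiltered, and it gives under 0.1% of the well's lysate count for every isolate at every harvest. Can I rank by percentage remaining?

Yes, percentage remaining is appropriate here. It misleads when an isolate frequently leaves macrophages alive and dies in the gentamicin, which can happen despite normal bulk host viability. The way to detect that is to plate both medium and lysate after about two drug-free hours, and your cytokine routine already does so. Release is negligible for all six isolates across the day, far too small to explain a twentyfold spread.

Had the medium counts been high, you would have checked for extracellular division by timed plating or microscopy and shortened the collection if necessary. Growth could only have raised your tiny counts, so it cannot alter this decision.

For each infection, divide the 24-hour lysate count by that isolate's own baseline and multiply by 100. Compare the log-transformed values with infection run as a blocking factor, adjusting for multiple comparisons. Rank by geometric mean, show confidence intervals, and avoid insisting on an order between isolates that your replicates cannot separate. You need no additional experiment.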